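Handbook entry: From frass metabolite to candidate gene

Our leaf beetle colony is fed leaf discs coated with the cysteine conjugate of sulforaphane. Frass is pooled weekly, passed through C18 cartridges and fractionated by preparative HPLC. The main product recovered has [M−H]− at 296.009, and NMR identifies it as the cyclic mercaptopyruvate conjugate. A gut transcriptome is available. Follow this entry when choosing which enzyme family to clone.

The product suggests transamination, but its 4-amino analogue, which keeps the cysteine nitrogen, can turn into it spontaneously during purification.

1. Before any cleanup, run LC-MS on fresh frass extract beside a conjugate-free diet control. Look for an earlier reversed-phase peak at m/z 295.025. This matters most, because purification depletes that precursor.
2. Reanalyze after each purification step, and reinject the amino fraction over time. A falling amino peak with a rising hydroxy peak (296.009) reveals conversion.
3. Feed conjugate made from [¹³C₃,¹⁵N]cysteine, since carbon labels cannot trace nitrogen. Expect the amino form to gain four daltons and the hydroxy form three. Both reach nominal 299, so use retention times.
4. If ¹⁵N is retained, prioritize enzymes that oxidize amino groups, such as L-amino acid oxidases, because transamination would remove it.
5. Before cloning, test gut extracts for oxygen and keto acid dependence. Pursue aminotransferases if turnover needs a keto acid and even fresh samples and short incubations lack the amino form.

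The evidence covers one beetle species and sulforaphane. No enzyme is identified, and both routes could coexist.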